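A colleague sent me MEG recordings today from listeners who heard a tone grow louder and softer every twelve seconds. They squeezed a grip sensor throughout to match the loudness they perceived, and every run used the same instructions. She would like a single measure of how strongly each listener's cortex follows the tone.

The squeezing tracks the same slow cycle as the tone. Such rating can add harmonics while hardly changing the fundamental, so a harmonic sum could mostly measure the task, in MEG as in EEG. I will first remove brief repeating evoked responses, which can imitate an oscillation, then score log power at 1/12 Hz minus the mean of its two neighboring bins. If nothing reliable remains, I will say so. Harmonics stay out unless they persist in runs without rating. Evidence is sparse, so until she records those, even the fundamental is provisional.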